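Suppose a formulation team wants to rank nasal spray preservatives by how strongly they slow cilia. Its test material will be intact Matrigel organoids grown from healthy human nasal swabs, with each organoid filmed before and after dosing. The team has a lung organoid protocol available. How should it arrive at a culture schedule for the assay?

Each measurement requires an organoid that beats before dosing, so usable yield equals organoid number times beating fraction. Nasal organoids mostly expand solid, and persistently solid ones contribute almost nothing. Lung timing therefore cannot be taken for granted.

Four days in growth-factor-free Advanced DMEM/F-12 enlarges lumens, and 6–10 subsequent days in PneumaCult-ALI plus 10 µM DAPT gives dense beating. It does not follow that switching directly yields less, and laboratories' results conflict. Measure each line's beating fraction under both schedules, 10 and 14 days after expansion, and spend the extra four days only for a clear gain.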